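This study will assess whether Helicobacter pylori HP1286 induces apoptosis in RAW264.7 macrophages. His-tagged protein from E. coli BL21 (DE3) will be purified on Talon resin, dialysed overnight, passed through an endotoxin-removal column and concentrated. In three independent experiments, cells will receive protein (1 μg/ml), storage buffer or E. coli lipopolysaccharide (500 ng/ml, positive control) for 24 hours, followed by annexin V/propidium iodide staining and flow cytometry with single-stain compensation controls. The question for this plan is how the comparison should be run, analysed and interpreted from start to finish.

Let's start with what the protein wells receive that the buffer wells do not. Besides HP1286, they get anything that co-purified from E. coli, notably lipopolysaccharide, and subtracting buffer will not cancel that. So how much would matter? At 1 μg/ml protein, a plausible residue after removal of 0.1 to 1 endotoxin unit per microgram gives roughly 0.01 to 0.1 ng/ml. That might stimulate some cytokine release, but appreciable RAW264.7 apoptosis generally takes far more. We would be thousands of times below our positive control, so carryover is an unlikely explanation for substantial death. An endotoxin assay on the final stock can confirm the margin.

We might also wonder about imidazole or cobalt from the Talon step. Dialysis and dilution into medium should leave negligible amounts, and concentrating the protein does not enrich freely filtering solutes.

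So we can run the comparison as planned, matching buffer volumes and gently harvesting attached cells together with floating ones. We compensate with the single stains, exclude debris and doublets without losing shrunken cells, and apply the same gates throughout. We report annexin-positive, propidium-negative cells as early apoptotic and double-positive cells separately as late apoptotic or necrotic, then compare protein with buffer, paired across the three experiments. Lipopolysaccharide serves as a response control, although its killing may be modest. A consistent rise in early apoptotic cells supports HP1286-induced apoptosis at this dose and time, while no rise, with a responding positive control, means no detectable effect under these conditions.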